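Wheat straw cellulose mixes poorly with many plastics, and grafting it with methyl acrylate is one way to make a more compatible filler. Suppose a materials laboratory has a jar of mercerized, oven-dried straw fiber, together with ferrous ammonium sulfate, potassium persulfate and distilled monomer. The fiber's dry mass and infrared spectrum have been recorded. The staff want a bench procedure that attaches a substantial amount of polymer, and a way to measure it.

The most important step comes a day before the reaction. Stir 0.5 g of fiber slowly in 100 mL of water for 24 hours at room temperature. Fiber used straight from the jar may graft hardly at all, probably because its pores closed as it dried. Once reswollen, it may approach double its weight on grafting.

Leave the fiber in that water, fit a condenser, and work in a fume hood. Nitrogen is unlikely to help in this arrangement. At 40 °C, add equimolar iron salt and persulfate, trying a few millimolar first. After 10–15 minutes, slowly add monomer to 0.24 mol/L and hold at 55–65 °C for two hours. Wash with water, Soxhlet-extract with acetone for 72 hours, and dry. Percent grafting is 100 times the dry mass gained, divided by the starting dry mass.

These conditions rest on limited evidence, and straw may swell at its own pace. Run soaked and unsoaked portions in replicate, and lengthen the soak until the gain stops rising.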